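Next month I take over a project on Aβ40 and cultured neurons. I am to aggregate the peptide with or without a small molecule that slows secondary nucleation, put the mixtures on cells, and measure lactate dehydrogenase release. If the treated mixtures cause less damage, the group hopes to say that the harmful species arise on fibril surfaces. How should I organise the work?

Healthy neurons could mean either fewer oligomers or inactive ones. With recombinant Aβ42 on vesicles, the secondary-nucleation inhibitor BRICHOS R221E suppresses already formed, strongly permeabilising oligomers. A similar action here would make protection useless for tracing origin.

I'll therefore divide untreated midpoint material, briefly add our usual dose or vehicle, and test both on cells beside compound alone. If damage is unchanged, I'll confirm the pathway by seeding. If it lessens, I'll withhold any origin claim until kinetic modelling, seeding and a chemically unrelated inhibitor all point the same way.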